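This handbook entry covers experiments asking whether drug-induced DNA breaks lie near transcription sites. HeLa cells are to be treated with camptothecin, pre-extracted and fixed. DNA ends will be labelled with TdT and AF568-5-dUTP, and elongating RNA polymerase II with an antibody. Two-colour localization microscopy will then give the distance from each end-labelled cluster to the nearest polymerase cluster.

Each TUNEL cluster is meant to arise where TdT adds dye to a free 3′ end, but background also makes clusters. In human cells prepared this way, brief reactions or extra natural dNTPs are reported to lower the count. Whether the missing clusters are breaks remains open, and favouring crowded images could fill your distance distribution with background.

1. Combine 94 µL Click-iT TUNEL buffer with 4 µL kit TdT, adding dye-dUTP to 50 µM and total dNTPs to 10 µM. Incubate humidified for 12 hours at 37 °C, which is a serviceable default.
2. Label treated and untreated cells together, because their difference shows what damage contributes.
3. Test two alternatives on both, one hour and 100 µM dNTPs, since the default may not be best.
4. Omit TdT once per duration to expose enzyme-independent signal.
5. Count clusters per nucleus at fixed thresholds so that conditions are comparable.
6. Adopt the condition with the greatest treated-minus-untreated difference and little no-TdT signal, taking the faster if tied. Measure polymerase distances under that condition, relative to untreated nuclei.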